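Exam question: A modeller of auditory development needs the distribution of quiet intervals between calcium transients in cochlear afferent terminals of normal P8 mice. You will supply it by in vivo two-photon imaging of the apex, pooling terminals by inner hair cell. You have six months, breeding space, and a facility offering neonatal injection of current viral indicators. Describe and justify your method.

Model answer: An interval is correct only if nothing was overlooked between its two ends. Small sources with little fluorescent label make overlooking easy, because their weaker signals are no larger than the noise. Each lost event then joins two short gaps into one long one.

Afferent terminals are such sources when poorly labelled, and the model would inherit long silences that never occur. AAV9-syn-jGCaMP8f injected at P1–P2 gives roughly one detected transient for every ten seen with transgenic GCaMP6, probably because expression is still weak a week later.

I would therefore use the breeding space for Snap25-GCaMP6s mice, since sufficient expression counts for more here than an up-to-date indicator. I would record each field for at least five minutes, preferably longer, and replace defocused frames so that timing is preserved. Peaks would have to exceed twice the trace's standard deviation and last over 200 ms at half maximum, with those within one second merged for each hair cell. Before handing over the intervals, I would confirm a mean of around one or two transients per minute.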